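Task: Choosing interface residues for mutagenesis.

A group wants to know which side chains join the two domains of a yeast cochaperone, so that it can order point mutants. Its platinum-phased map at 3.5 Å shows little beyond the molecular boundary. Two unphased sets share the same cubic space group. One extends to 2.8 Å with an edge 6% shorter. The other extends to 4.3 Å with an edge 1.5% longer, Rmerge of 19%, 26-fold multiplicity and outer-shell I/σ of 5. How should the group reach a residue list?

Naming residues requires a model refined at 2.8 Å, but begin with the 4.3 Å crystal. A 6% shrinkage can accompany domain movements, so averaging directly with that crystal under one operator may smear the interface you need. The closer crystal's data are sound: Rpim ≈ Rmerge/√(multiplicity − 1), or about 4%.

Density-modify the platinum map, place tentative helices and mask them. Average with the 4.3 Å amplitudes and sigmas in DMMULTI, using consistent indexing and refining a near-identity operator. Evidence for this order is limited, so check that connectivity improves. Do not expect side chains yet.

Cut out each domain's averaged density and use the pieces as separate molecular-replacement models against the 2.8 Å data. Accept a borderline top hit provisionally if it adjoins the confidently placed domain. Calculate phases from both, build only if both become interpretable, and confirm with Rfree.

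Choose residues with clear side-chain density. Then compare the domain arrangement with the averaged map, since some contacts may exist only in the shrunken crystal.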